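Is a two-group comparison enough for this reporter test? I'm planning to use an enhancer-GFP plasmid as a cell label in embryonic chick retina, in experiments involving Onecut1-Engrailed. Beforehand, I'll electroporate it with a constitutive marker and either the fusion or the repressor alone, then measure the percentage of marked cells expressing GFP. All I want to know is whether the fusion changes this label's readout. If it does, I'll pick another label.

Yes, those two groups are enough. Extra enhancers from unrelated cell types are needed when someone claims specific upregulation, because this fusion raises several reporters in chick retina about 2- to 4-fold, including an unrelated one. You are only asking whether your label changes, and a shared rise would spoil it just as much as a specific one. Divide the mean percentage with fusion by the mean with repressor alone, and calculate a confidence interval across replicate retinas. If the interval excludes 1, conclude that the fusion changes the readout and choose another label.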